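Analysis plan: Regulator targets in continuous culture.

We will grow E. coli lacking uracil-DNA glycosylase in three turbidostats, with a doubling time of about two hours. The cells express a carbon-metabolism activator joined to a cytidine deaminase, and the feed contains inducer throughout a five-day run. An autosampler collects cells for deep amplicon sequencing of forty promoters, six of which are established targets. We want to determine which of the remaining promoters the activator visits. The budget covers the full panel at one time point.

**Rationale.** The time point will be selected from measurements. Defaulting to day five would assume that heritable edits keep accumulating. Yet bulk editing can reach an early maximum and then recede across targets while induction continues, probably because heavily edited cells divide more slowly. A turbidostat allows this competition just as serial transfer does.

Leaving new editing aside, a growth deficit s multiplies the odds of being edited by 2^(−sg) after g generations. Our vessels run twelve generations a day, so a hypothetical 10% deficit would more than halve those odds daily.

**Sampling.** We will freeze cells before induction, every six hours through hour 48, and daily thereafter. About 24 hours is a reasonable guess for gently passaged batch cultures, but it is not established for turbidostats, so the early samples are essential.

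**Selection of the time point.** We will first Sanger-sequence the six established targets, which should include strong and weak ones, across the series. For each, we will follow the most edited base and scale its values to its own maximum. The time with the highest mean across targets and vessels will receive the full panel. If that is the first induced sample, we will repeat with earlier sampling. We will not extrapolate from 1 − exp(−kt).

**Calling targets.** A candidate must show C-to-T or G-to-A changes in all three vessels. We will exclude variants found in the parent or in time-matched empty-vector and deaminase-only cultures. We will then look for a motif within 100 bases either side of the retained edits and test candidates with a binding assay.

**Interpretation.** A late fall at all six targets will not by itself be treated as construct failure or loss of binding. Nor will it prove selection, which we can probe by comparing the growth of edited and unedited isolates. Frequencies will not be reported as affinities, and unedited promoters will be listed as unresolved.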